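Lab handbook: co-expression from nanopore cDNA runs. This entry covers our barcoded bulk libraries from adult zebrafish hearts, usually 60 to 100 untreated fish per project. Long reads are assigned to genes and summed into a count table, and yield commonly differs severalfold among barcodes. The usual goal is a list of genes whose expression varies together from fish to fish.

1. Filter low-count genes and record L, the log of each barcode's raw total. Then normalize as usual, so that you test the values you intend to use.
2. Calculate every gene's Spearman correlation with L, even for one flow cell with featureless principal components. Many genes' counts are not proportional to yield, and a shared scaling factor turns a log-scale slope of b into b−1, which need not be zero.
3. Count the genes outside ±2/√n for n fish, inspecting both tails. Chance puts about 5% there, so keep ordinary scaling if you see about that many.
4. Plot the genes in important pairs against L. Matching trends inflate their correlation, whereas opposite trends can bury a strong one.
5. If dependence is present, regress each gene's log expression on L and correlate the residuals. Each gene needs its own slope, and these projects lack the biological groups used for RUV-III pseudo-replicates.
6. Check that known co-expression survives, because correction also removes biology that tracks yield. The size of the distortion in nanopore data is uncertain, so verify key pairs by qPCR.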